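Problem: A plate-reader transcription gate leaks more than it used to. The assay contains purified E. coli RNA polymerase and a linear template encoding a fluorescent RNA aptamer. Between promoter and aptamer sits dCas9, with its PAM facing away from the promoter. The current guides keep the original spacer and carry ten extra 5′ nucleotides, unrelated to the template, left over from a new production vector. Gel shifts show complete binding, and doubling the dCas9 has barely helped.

Suspect the extra nucleotides. Polymerase arriving from the PAM-distal side displaces the guide from its 5′ end, and an unpaired tail probably helps that peeling begin. Full initial binding cannot prevent eviction. Remake the guide without the leftover bases. For a tighter gate, add a five- to seven-nucleotide 5′ inverted repeat that pairs with the displaced DNA strand, bridging the bubble. Run the trimmed, bridging and current guides together, with equal reaction times and GreB levels. Evidence for the tail effect is thin, so let this comparison show how much leak yours causes.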